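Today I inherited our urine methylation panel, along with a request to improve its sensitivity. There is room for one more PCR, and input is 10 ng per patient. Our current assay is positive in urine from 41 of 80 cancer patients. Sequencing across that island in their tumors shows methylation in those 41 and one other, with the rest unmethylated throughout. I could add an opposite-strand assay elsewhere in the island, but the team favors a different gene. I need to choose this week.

My first thought is to be careful about dismissing another assay on the same island. In scarce urinary DNA, a methylated tumor can go undetected because the required fragment or strand never reaches the reaction. A second target gives another chance, and the combined yield can approach what independent tests would deliver. That requires a pool of patients whose tumors are methylated but whose urine currently tests negative.

Here that pool contains one person. We already detect 41 of the 42 patients with methylation at this island. The other 38 missed patients have no tumor methylation there for any primer set to find. Template dropout is therefore not what limits our sensitivity, and a forecast built on independence would count cases that aren't available. At best I would recover one real signal while giving every control another chance to test positive.

I'll go with the team's choice. I'll look for a gene methylated in those 38 tumors, design a short amplicon, try it in case and control urine, and check the expanded panel's threshold against our specificity target.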